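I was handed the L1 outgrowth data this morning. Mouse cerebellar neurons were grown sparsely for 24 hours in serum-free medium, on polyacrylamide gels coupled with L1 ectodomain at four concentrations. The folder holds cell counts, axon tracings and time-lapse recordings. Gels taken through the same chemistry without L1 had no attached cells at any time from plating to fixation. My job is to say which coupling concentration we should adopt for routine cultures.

My first question is whether anything besides L1 could be supporting these neurons. On ordinary glass I would worry, since even a thin, serum-free culture can attach and grow there within a day, apparently on its own shed proteins. That can flatten a dose series. To get density dependence in that case, I would block the glass with polyethylene glycol and tether oriented L1 to gold dots of known spacing. The evidence for masking varies among labs, so the thing to check is our own blank.

Our ligand-free gels stayed empty for the entire 24 hours. There is no adhesive background to hide L1's effect, and I have no reason to rebuild the surface.

I'll do the normal analysis. I'll average within each gel, plot attachment and axon length separately against coupling concentration, and show the spread between preparations. Then I'll recommend the lowest concentration that reliably gives good values for both. I'll report it in µg/mL, because nobody measured molecules per area and the recipe doesn't need that figure.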